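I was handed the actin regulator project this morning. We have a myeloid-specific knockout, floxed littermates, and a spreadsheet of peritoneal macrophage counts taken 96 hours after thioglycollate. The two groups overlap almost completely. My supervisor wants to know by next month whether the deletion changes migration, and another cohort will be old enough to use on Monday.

Each number in that spreadsheet is what remained after four days of cells coming and going. If the deletion slows both directions, I could get this overlap from cells that barely crawl. I don't know how often such cancellation happens, so I need to test our line directly.

I'll give Monday's cohort 1 mL of 4% thioglycollate. On Friday, I'll randomize each genotype to intraperitoneal LPS, 1.25 µg in 250 µL, or PBS, and lavage four hours later. That brief window matters most, because it leaves little time for new macrophages to replace those lost. First I must check that our LPS clearly lowers control counts.

Retention will be the geometric mean LPS count divided by the PBS one. Knockout retention over control retention gives Q, with an interval from the interaction on log counts.

I'm ordering transwells now, since I'll need them however Friday goes. I'll compare LPS-free cells with and without MCP-1 separately. If Q's interval sits above 1 and fewer knockout cells cross, I'll report impaired migration despite the overlap.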